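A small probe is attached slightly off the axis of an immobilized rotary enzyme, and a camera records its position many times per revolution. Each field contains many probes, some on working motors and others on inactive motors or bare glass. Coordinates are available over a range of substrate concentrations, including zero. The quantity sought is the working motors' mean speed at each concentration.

Write a centered track as z = x + iy = r·exp(2πivt) + n(t), with radius r, speed v and noise n.

A ring appears only when r clearly exceeds the noise. Choosing rings therefore selects on radius and can exclude most rotors. If wide orbits are slower by a constant factor, Vmax shrinks while Km and curve shape survive. Tracking angles at small r fails too, since false center crossings erase turns.

Fourier transformation, however, concentrates sustained one-way rotation at frequency v, while nonrotational noise divides evenly between directions. Forward power is thus F = signal + background, and reverse power is R = background. On average, F − R isolates rotation.

It follows that S = sum(F − R)/sum(F + R) identifies rotors, and the center of a Gaussian fitted to F − R measures v. Sum from min(10 Hz, 5% of typical speed) to half the frame rate. Keep single probes with S ≥ 0.15 overall, S ≥ 0.2 while spinning, and a Gaussian explaining at least 80% of the difference area. Raise these limits until zero-substrate probes almost never qualify, then average the speeds from spinning stretches.

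The derivation does not prove that wide orbits are slower. Check by comparing spectral speeds of rotors with and without rings.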